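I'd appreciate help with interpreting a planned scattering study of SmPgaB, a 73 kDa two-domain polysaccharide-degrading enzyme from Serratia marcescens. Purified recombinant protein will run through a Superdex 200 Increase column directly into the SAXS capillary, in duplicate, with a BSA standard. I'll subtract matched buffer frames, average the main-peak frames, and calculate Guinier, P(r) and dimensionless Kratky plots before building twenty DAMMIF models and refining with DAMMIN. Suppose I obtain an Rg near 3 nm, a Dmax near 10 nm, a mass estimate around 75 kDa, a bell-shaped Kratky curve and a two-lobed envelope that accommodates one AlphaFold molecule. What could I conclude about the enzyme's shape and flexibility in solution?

Aggregation is worth considering because large particles scatter disproportionately. Here, though, the column separates them immediately before measurement, and a mass of 75 kDa against an expected 73 kDa leaves little room for them. Enough aggregate to invent an elongated shape should also raise the mass, curve the Guinier plot or make Rg vary across the peak. With a linear Guinier region and steady Rg, I would dismiss it.

The more relevant risk is reading rigidity into an average. Two folded domains rocking about a short hinge can still give a bell-shaped Kratky curve and a tidy envelope. Extensive disorder or widely separating domains would tend to raise the curve's tail and stretch P(r), so your results argue against large motions while allowing modest ones.

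You could conclude that SmPgaB is predominantly a folded, moderately elongated monomer under these conditions, consistent with two closely associated domains and without extensive flexibility. An Rg of 3 nm and Dmax of 10 nm suit that picture. The envelope supports the overall AlphaFold arrangement, but is not unique and cannot fix the domain orientation. Fit the model directly to the scattering curve with CRYSOL or FoXS, and turn to ensembles only if systematic discrepancies remain.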